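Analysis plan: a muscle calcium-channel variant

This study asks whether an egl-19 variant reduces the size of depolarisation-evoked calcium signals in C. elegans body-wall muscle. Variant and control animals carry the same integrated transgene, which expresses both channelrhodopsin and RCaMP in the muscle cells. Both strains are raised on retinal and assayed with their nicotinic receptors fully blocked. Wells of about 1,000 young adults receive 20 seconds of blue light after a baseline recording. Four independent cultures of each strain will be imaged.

The primary outcome will be peak ΔF/F₀. Peaks can mislead when motor neurons are stimulated and the muscle signal stands in for transmitter release. In that arrangement, vesicle-loading or priming mutants may peak normally, probably through greater muscle excitability, and reveal themselves only by fading during prolonged stimulation. Here, light depolarises the muscle directly and nicotinic input is blocked. Vesicle supply does not drive the response, and calcium signal size is itself the quantity of interest. The planned short stimulus is therefore appropriate.

For each well, we will define F₀ as mean background-corrected baseline fluorescence, subtract the blue-light offset, and calculate (peak fluorescence − F₀)/F₀. Animals grown without retinal should give flat corrected traces. We will also compare baseline brightness between strains, since a difference would affect the ratio.

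Wells will be averaged within each culture, making the culture the unit of replication. We will report the variant-minus-control difference with its 95% confidence interval. Traces will retain their amplitudes, because scaling each to its own maximum would erase the effect being tested.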